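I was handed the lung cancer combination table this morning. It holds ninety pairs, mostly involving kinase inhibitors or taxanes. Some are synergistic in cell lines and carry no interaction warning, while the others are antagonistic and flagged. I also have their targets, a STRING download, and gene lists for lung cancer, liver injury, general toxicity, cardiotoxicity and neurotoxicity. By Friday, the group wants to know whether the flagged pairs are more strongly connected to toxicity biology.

A quick distance plot would probably make the wrong group look dangerous. By shortest-path separation, synergistic, unflagged pairs tend to be nearer to toxicity genes, and to cancer genes too. Perhaps their targets are more numerous or central. That is untested, so I'll try unrelated gene lists and random targets matched for count and degree, without assuming that correction flips the order.

What I need is a measure of preferential reach. I'll keep edges above 400 and spread p₀ evenly over each pair's combined targets. With normalized adjacency W, I'll repeat p ← 0.5Wp + 0.5p₀ until it settles. After removing the seeds and sorting, I'll cut at the point farthest from the line joining the curve's ends. The top genes go into positive-tailed preranked enrichment against lists of 5–500 genes.

Then I'll compare normalized scores by rank-sum tests, looking both ways. I expect cancer enrichment to be higher with synergy, and liver and general toxicity higher with flags. Cardiotoxicity and neurotoxicity may stay reversed, so I'll check their overlap with cancer genes. Friday's summary must also say that these labels confound synergy with safety.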